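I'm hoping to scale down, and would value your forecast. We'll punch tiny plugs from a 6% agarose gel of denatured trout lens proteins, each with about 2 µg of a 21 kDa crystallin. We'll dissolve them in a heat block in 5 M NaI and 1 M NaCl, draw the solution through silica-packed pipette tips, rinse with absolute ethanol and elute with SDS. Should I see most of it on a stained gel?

The part I'd question is trusting a sorbent to hand back something that was heated on its way there. Uptake and release are separate hurdles. If warmth makes the molecules link up, they can clear the first and fall at the second, leaving no trace in the waste.

For protein dissolved out of agarose with iodide, that appears to be the main loss on full-sized silica columns, with oxidation a possible cause. Your tips and tiny loads are outside the conditions I can vouch for, but I suspect you'd see faint bands and little in the discarded liquid. It would be tempting to decide that 2 µg is simply too little to handle, and give up on the tips.

Before deciding that, put fresh DTT at about 1% into the dissolving solution, ahead of the heat block. The timing matters, because columns still give poor yields when DTT is only in the eluent. Your salts are right, and a pH a little below 5 should modestly help a protein of this size to bind. Run known 2 µg loads with and without DTT, and compare the fractions with an input dilution series, using a sensitive stain. If the tips behave like columns, adding DTT before the melt should give you a clearly darker band.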